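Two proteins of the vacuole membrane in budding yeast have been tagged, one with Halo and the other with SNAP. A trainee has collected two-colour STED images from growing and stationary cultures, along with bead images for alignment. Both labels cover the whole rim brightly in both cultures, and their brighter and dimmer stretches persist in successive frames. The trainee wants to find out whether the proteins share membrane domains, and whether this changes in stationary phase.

A rushed analysis might pool all the rims into one coefficient and miss differences between vacuoles. The images themselves suit the usual analysis, as these questions show.

**1. When is correlating two STED channels misleading, and does that apply here?**

It misleads when one protein is so scarce that partial labelling and low photon counts leave only scattered dots. Observed r ≈ true r × √(q1 × q2), where each q is the fraction of profile variance that is real. In that situation, the membrane marker should get Halo and STED, and the scarce partner should be recorded confocally as a GFP fusion.

Here, both labels cover the rim brightly in both cultures, which indicates dense labelling. Their patterns also persist between frames, which shows that photon noise is small. The trainee should keep both STED channels, since confocal recording would sacrifice useful detail.

**2. What steps should the trainee follow?**

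First, check channel registration with the beads. Second, choose vacuoles of comparable size, with matched growth times within each condition. Third, trace each rim in one STED channel and sample both intensities at the same positions. Fourth, calculate Pearson's r for each vacuole. Fifth, slide one profile around the closed contour by a range of offsets and recalculate r, which shows what chance alignment produces. Sixth, compare mean intensities on exposed membrane and at contacts, because unresolved neighbouring membranes can brighten both channels and inflate r. Finally, report the distribution of r for each culture alongside the intensities.

**3. How should the results be read?**

Coefficients above the shifted values support shared domains at the resolution of the STED images. Values below them suggest that the proteins favour different regions. Because both profiles are well measured in both cultures, a consistent change in r can be read in the usual way, as a change in co-distribution.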